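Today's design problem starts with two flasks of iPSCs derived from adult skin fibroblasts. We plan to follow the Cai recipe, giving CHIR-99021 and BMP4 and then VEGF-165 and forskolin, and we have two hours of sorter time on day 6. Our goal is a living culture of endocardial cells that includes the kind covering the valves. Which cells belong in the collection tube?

Many of you will say everything with CD31 and CD144. Yet that population expresses both LEPR and CLDN5. In the human fetal heart, LEPR RNA is enriched in endocardium, including over the valves, while CLDN5 RNA belongs to vessels. Others will suggest NPR3. Its RNA appears in chamber endocardium but goes undetected in the valve endothelium we want.

Our first choice is therefore to stain unfixed cells for CD144, LEPR and CLDN5. Gate live CD144+ events, draw the other two boundaries from fluorescence-minus-one controls, and take the LEPR+ CLDN5− cells. Fill a second tube with CLDN5+ cells and a third with the whole pool. Both fractions survive replating.

Have we separated two cell types? Quite likely, although one immature population with graded expression could also be cut in two. So we ask genes that played no part in the sort. By qPCR, tube one should be highest for ADGRG6, ART4 and TMEM108, and lowest for PDGFB, A2M and PREX2. If it is, we label it endocardial-enriched and test valve genes next.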